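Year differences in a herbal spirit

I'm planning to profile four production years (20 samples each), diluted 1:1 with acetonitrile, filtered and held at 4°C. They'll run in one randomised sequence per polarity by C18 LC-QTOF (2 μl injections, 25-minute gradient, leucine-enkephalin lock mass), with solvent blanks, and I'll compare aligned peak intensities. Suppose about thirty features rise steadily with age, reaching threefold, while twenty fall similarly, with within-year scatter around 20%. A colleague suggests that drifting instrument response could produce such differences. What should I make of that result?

The deciding detail is the randomised injection order. Eighty 25-minute runs take at least 33 hours per polarity, so sensitivity may well drift, and the lock mass corrects only mass accuracy. However, every year is spread across that sequence, so drift affects all four alike and mainly adds to the within-year scatter, which is only 20%.

With 20 samples per year, each mean has a standard error of roughly 4.5%. A threefold difference is far beyond that, even allowing for thousands of features being screened. For drift to produce it, the years would have to have run almost in age order, which randomisation makes vanishingly unlikely. Response swings of that size would also have made the scatter much larger.

You should read these as real compositional differences among the production years, with about thirty features higher and twenty lower in the older spirit. Go on to group adducts and fragments into compounds and identify them by MS/MS.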